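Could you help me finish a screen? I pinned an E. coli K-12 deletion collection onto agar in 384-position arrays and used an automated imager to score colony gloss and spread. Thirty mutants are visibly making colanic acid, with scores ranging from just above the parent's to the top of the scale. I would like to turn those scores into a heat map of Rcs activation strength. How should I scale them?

That heat map could show your most activated mutants as your weakest. Gloss and spread can mostly track shed polymer, so a strong expresser with anchored capsule may score low under any scaling. Label the scores as appearance only. Regrow the hits in matching medium at the same temperature, and rank them by *wza* and *rprA* RT-qPCR in exponential and stationary phases, normalized to 16S rRNA and then the parent. Test pelleting first and keep any cloudy supernatant, because encapsulated cells may remain there. Low scores do not prove high activation either.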